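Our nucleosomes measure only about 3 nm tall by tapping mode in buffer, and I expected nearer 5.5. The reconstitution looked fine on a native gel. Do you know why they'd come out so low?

Around 3 nm is a common reading for intact nucleosomes in buffer, so yours are probably fine. The 5.5 nm figure comes from the crystal structure, whereas the tip compresses a soft particle and adhesion flattens it somewhat. Electrostatic forces can also shift apparent heights, especially in low salt.

Use the DNA in the same image as a check. It is 2 nm thick, so if it reads 1 to 1.5 nm, your nucleosomes are low by a similar proportion. To recover some height, use a soft cantilever of about 0.1 N/m, a free amplitude of 1 to 2 nm and a setpoint at 90% or more of that. Mask the particles before flattening, and measure their peaks against nearby bare surface. If height rises as you ease the force, compression is the cause.

The other possibility is partial disassembly during dilution or deposition, which the gel wouldn't show. Measure the DNA arms: a full wrap takes up about 50 nm of contour length, so much longer arms on the lowest particles suggest unwrapping or lost H2A/H2B dimers. In that case, dilute just before depositing, use low-binding tubes and try a less strongly charged surface.

If the arms are the right length, carry on and report the value as apparent height.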